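An incoherent cNMF factor can carry real biology

In single-cell RNA sequencing, discarding a consensus nonnegative matrix factorization (cNMF) factor because it lacks pathway enrichment and coexpression is unsafe. So is naming it a cell state. In ARID1A-depleted pancreatic cancer cells, such a factor recurs and captures nonrandom differences among cells. High-usage cells are less alike than those of coherent programs, and coexpression stays weak even at the highest usage. Usage tracks clone-level ATAC peak entropy, and SMARCA4 degradation lowers both the factor's gene-module score and entropy. Higher-usage clones are also modestly more transcriptionally dispersed, a finding resting on marginal correlations.

One workable assessment starts by normalizing usage to sum to one per cell. Take each factor's top 20 genes and top 5% of usage-positive cells. Sample up to 100 cells 200 times and compute median cell-cell and gene-gene Pearson correlations. Repeat the coexpression calculation in usage percentile bins 0–25, 25–50, 50–75, 75–95 and 95–100. For clones with at least 20 cells, Spearman-correlate median usage with dispersion, measured as median distance to the clone centroid using 2,000 variable genes and 30 principal components.

Next, independently shuffle 1,500 variable genes plus the factor's top 50 across cells and refit the same number of factors, repeating 30 times. Score these null factors identically, keeping the observed clone dispersions. Calculate +1-corrected empirical P values, two-sided for similarity and one-sided for dispersion. Look for lower similarity and stronger coupling to dispersion than the null. Whether technical factors also pass is unknown, so seek support from independent datasets and clone-matched ATAC entropy, remembering that entropy also reflects mean accessibility and depth. Match factors by their properties as well as their genes.

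High-usage cells may differ biologically, or a weak, uniform rise in expression may look variable through sparse detection. Keeping the factor preserves real signal either way. If the distinction matters, compare their top-gene variance with a simulated uniform population having the same gene means, cell depths and selection rule. Excess variance supports variability; otherwise, it remains unresolved.

The pattern is established in cultured BxPC3 cells. Comparable factors with different genes appear in SW1990 and HPAC, based on unrepeated matching by statistical properties. Knockdown does not raise heterogeneity in already ARID1A-mutant SUIT-2. After lung engraftment, the factor no longer dominates variation, but its module score persists. Coherent programs keep their usual interpretation. In other systems, treat the pattern as an untested possibility.

By default, keep a recurrent, incoherent factor and test it before calling it either residual or a shared state.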